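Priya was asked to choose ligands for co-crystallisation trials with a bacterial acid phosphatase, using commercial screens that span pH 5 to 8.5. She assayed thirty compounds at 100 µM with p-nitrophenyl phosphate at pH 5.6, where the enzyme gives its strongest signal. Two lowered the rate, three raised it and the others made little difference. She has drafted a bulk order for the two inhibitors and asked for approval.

Review: Hold the order, because the trials extend into alkaline conditions that this assay never sampled. A compound that is inert or stimulatory at pH 5.6 may inhibit at pH 8. How often this happens is unknown, so Priya should retest all thirty at both values, using Tris for pH 8 and allowing longer for slow reactions. She should quench with NaOH, subtract blanks and divide each rate by its own pH's vehicle rate. The three stimulators also need dose series at both values. She can then order whatever reproducibly inhibits at either pH, and favour that pH in its trials.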